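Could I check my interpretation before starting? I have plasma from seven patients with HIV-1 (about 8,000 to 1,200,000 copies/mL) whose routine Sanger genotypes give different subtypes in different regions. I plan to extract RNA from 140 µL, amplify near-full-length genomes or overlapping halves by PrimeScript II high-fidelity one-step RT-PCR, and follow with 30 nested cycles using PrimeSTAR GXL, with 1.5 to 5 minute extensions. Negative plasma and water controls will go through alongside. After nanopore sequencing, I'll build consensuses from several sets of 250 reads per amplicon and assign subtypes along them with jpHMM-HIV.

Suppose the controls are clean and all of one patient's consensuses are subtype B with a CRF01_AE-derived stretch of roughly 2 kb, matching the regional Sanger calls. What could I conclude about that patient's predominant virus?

The thing I'd think through is whether the mosaic could have formed in the tube, since both reverse transcriptase and PCR polymerases can switch templates, and clean controls wouldn't reveal that. The patient would first have to carry both B and CRF01_AE viruses. Even then, switches would fall at scattered positions, giving assorted chimeras among parental molecules. To yield your consensus, molecules with the same crossovers would have to dominate the product.

Could one early chimera take over? That is conceivable with very few amplifiable templates, and your read sets wouldn't expose it because they sample the same amplicon. But the Sanger genotypes came from separate amplifications, so that chance product would also have to put the same subtypes in the same regions. That is a lot of coincidence, whereas a real recombinant predicts exactly this agreement.

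I'd conclude that the patient's predominant plasma virus is a B/CRF01_AE recombinant, with a B backbone and roughly 2 kb derived from CRF01_AE, and that this explains the discordant routine genotypes.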